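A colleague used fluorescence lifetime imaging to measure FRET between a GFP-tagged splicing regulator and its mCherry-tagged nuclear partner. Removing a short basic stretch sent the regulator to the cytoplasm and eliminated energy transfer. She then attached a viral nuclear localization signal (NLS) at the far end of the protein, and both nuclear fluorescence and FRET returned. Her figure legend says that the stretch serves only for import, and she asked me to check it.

The legend should call the binding role unresolved. The viral NLS is also basic and might substitute for the missing stretch in the complex, even from a distant site. That mechanism is untested, but FRET cannot exclude it. Return to the intact regulator, add no NLS, and change only the third residue of the motif's four-residue core, which matters least to importin. Make alanine and milder versions, confirm that they are nuclear, and remeasure lifetimes. Lost FRET, backed by co-immunoprecipitation, implicates the motif beyond import. Retained FRET shows only that those changes are tolerated.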